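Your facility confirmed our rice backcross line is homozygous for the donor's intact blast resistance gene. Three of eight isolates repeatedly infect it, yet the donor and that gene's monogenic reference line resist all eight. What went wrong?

Probably nothing went wrong with the transfer itself. Our test shows that the gene is present and intact, but it may work less well in your recurrent parent's background, through lower expression or a missing partner or modifier. Weakened resistance can still stop some isolates while letting others through. Your recurrent parent might even account for the five it resists.

The other main possibility is that the donor and reference line both carry additional resistance that stops those three isolates. Monogenic lines aren't always truly monogenic.

Start by inoculating your line, both parents, the reference line and its susceptible background parent together with all eight isolates, at the three to four leaf stage. If your line matches the recurrent parent, the gene may be contributing nothing. Fewer or smaller lesions suggest weakened activity. Compare expression with the donor by RT-qPCR, and if the gene works as a pair, as Pik, Pia and Pi5 do, check that both members are donor type. Where the matching avirulence gene is known, sequence it in the three isolates, since its loss would point to additional resistance in the controls.

The practical fix either way is to cross your line to the donor, screen about 150 F2 plants with one of the three isolates, and backcross the resistant ones, selecting by inoculation as well as by marker.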